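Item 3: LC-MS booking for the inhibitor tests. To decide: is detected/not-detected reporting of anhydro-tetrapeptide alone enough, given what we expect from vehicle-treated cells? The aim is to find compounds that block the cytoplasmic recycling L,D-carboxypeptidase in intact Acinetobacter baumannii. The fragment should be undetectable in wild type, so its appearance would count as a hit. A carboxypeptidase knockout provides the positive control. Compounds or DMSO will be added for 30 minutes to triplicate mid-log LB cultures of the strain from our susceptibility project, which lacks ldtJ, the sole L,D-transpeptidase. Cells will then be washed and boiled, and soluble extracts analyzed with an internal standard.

The expectation of an undetectable fragment belongs to wild type, but the cells going into your DMSO tubes lack ldtJ. Whether those two backgrounds are interchangeable depends on what that enzyme does to the material being recycled.

An L,D-transpeptidase removes the fourth residue from a tetrapeptide stem when it makes a 3-3 crosslink, and it can also trim or exchange that residue. Without the only such enzyme, more of the wall should remain in tetrapeptide form, so turnover should deliver more of your analyte to the cytoplasm. Any change in turnover rate in the mutant could add to that. The carboxypeptidase may have enough spare capacity to clear it all, but its keeping up in wild type doesn't establish that. There is a real risk that vehicle cells already give a peak, in which case every compound would score as detected and true inhibitors would look like inactive ones.

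The knockout doesn't settle this, because it shows that you can see accumulated fragment and says nothing about the baseline with the enzyme working. I'm less concerned about fragments shed into the medium, since you wash the cells, or about breakdown during extraction, since boiling stops the enzymes. Matched mid-log cultures limit differences in growth state, and the internal standard handles variation in instrument response. Thirty minutes is a substantial part of a generation in LB, so a good inhibitor that gets inside should have time to build up substrate.

You could move to wild type, but the heavier substrate supply in your mutant may make inhibition easier to see, provided you measure how much the peak grows. The triplicates and internal standard are already there, so this needs little beyond integrating peaks from the same injections.

Keep the strain, but book quantitative reporting in place of detected/not-detected. Ask for the fragment's peak area relative to the internal standard, normalized to cell density, and call hits by an increase clearly beyond the scatter of the ldtJ mutant's own DMSO cultures. That rule works whether or not the baseline proves detectable.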